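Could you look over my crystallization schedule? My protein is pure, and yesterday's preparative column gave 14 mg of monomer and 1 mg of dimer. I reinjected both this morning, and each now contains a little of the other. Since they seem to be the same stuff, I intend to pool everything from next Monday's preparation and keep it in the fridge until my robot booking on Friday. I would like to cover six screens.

Book the column for Friday too. Your reinjections suggest slow exchange, so each pool stays distinct only briefly. One form may crystallize when fresh while a stored mixture fails. The wait could also solve your dimer shortage, because a minor species can overtake the main one within days.

On Monday, refrigerate half the preparation at several mg/mL. Separate the other half, set a few trays by hand and flash-freeze what remains of each pool immediately.

From Tuesday onward, inject a fixed volume of the refrigerated stock daily at a fixed concentration. Plot D/(D + M), where D and M are the dimer and monomer peak areas. If recovery declines or the void peak rises, separate early.

On Friday, provided the curve has flattened, run that stock with your plates already prepared. Discard the valley, bring both pools to the same mass concentration and dispense identical screens without delay. Label each tray with its species and time since elution.

Evidence that this beats using a mixture is thin. If protein allows, include an unseparated tray to check.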